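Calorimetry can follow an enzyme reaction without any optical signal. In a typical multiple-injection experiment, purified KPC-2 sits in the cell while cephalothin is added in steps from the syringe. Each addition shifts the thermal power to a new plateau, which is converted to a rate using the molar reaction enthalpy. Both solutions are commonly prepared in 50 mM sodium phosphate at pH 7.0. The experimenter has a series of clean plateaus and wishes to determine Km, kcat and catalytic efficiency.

Calorimetrists favor phosphate for its small ionization heat, but it competitively inhibits KPC-2, probably by occupying the pocket that receives the substrate's carboxylate. With a Ki close to 7 mM, the relation Km,app = Km(1 + [phosphate]/Ki) predicts up to an eightfold overestimate of Km at 50 mM. Efficiency falls correspondingly, and inhibitor IC50 values also rise severalfold. Because the plateaus still trace a hyperbola, the error passes unnoticed.

The essential remedy is to change the medium. Dialyze the enzyme against 10 mM HEPES and 150 mM NaCl, adjusted to pH 7.0 at the cell temperature, and dissolve the substrate in the dialysate. Include 0.1 mg/mL BSA in both solutions, and keep residual phosphate below 0.5 mM. Resist strengthening the HEPES, since 100 mM can roughly triple Km. Hydrolysis releases acid, so confirm that the pH holds through the run.

Next, test for interference. Prepare the buffer under examination at 10, 25, 50 and 100 mM, all at one pH. Calculate each ionic strength as I = ½Σcz², where c and z are the concentration and charge of every ion, counterions included. Add NaCl until all match, as otherwise a salt effect could be mistaken for binding. Determine the apparent reaction enthalpy in each solution, because buffer protonation contributes heat, and then record replicate titrations.

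Fit all the rates at once to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), with [B] denoting buffer concentration. Use an extra-sum-of-squares F-test to decide whether mixed inhibition describes them better. Examine the separate fits as well, since competition raises Km while sparing kcat. Work well below the fitted Ki, and publish the full buffer composition.

Cephalothin is the best-supported case. For another substrate or β-lactamase, repeat the series, because the size of the effect cannot be assumed.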